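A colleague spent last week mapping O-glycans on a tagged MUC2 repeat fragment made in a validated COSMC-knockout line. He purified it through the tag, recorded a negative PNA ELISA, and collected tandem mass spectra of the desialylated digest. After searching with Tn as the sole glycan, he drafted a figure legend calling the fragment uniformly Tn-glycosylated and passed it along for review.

Most people would start with that Tn-only search, but it cannot demonstrate uniformity. Losing the COSMC chaperone leaves the synthase gene intact, and MS may find minor core 1 that PNA overlooks.

He should rerun with Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) both variable on Ser/Thr, allowing mixed, fully occupied peptides. Convincing hits will show m/z 366.140 and an extra 162.0528 Da over all-Tn forms. Results vary across labs, so his spectra must settle the legend. If he needs core 1 excluded, he should knock out C1GALT1 and recheck the fragment.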